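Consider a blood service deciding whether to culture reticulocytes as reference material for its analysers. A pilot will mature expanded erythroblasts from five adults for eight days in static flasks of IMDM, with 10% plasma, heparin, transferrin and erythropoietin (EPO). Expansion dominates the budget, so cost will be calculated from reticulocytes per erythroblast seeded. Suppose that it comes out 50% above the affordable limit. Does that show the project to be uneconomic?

A verdict on a whole approach is being drawn from one formulation. Any inefficiency built into that formulation passes straight into the estimate, and adding replicates only makes the inflated figure more precise.

In this case the cost depends on yield, and the yield depends on IMDM. Doubling the reticulocytes from each erythroblast would halve the main expense per product cell, so the service might abandon something that it could afford.

A gain of that order is realistic, because the basal medium can restrict maturation even when plasma is present at 10%. Day 8 enucleation is typically 20–30% under these conditions, but over 50% in human plasma-like medium (HPLM), which also gives more cells. The finding is one laboratory's, and remains unexplained.

The pilot should run each donor in both bases, with equal seeding and feeds on days 3 and 6. HPLM requires only 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO, and the IMDM flasks should match. Each arm is then costed at its own medium price, using viable count times enucleated fraction per cell seeded.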